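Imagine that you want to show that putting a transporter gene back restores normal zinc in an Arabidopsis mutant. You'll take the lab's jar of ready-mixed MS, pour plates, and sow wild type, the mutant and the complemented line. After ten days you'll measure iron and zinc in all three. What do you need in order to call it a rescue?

You need a deficit to rescue, and that can depend on the jar. One commercial MS reportedly contains 50 µM citrate. At ten days, citrate lowers seedling iron and can reveal a mutant's otherwise unclear zinc shortage, so identical plates don't cancel its influence.

Read the full ingredient list first. If citrate is absent, proceed. If it's there, or the list is unavailable, you can build MS from individual salts and add 0, 50 or 100 µM citrate, all at pH 5.7. Grow all three lines on each, alongside the premix, and claim rescue under the conditions where the mutant falls short and the complemented line recovers.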